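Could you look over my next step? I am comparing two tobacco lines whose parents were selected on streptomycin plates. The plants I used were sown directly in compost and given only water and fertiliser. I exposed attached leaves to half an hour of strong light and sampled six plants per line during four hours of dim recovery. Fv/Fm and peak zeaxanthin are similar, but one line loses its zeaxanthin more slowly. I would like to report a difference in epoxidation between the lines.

Strong light builds up zeaxanthin, and its decline in dim light mainly reflects epoxidation. Streptomycin inside a leaf can slow that decline without altering Fv/Fm, but only the parents of your plants met the drug, so the standard analysis applies.

Express each sample as 100 × (Z + 0.5A)/(V + A + Z), using zeaxanthin, antheraxanthin and violaxanthin for Z, A and V. Fit one recovery rate per plant and compare the lines, with six replicates each. If the rates differ beyond the plant-to-plant scatter, report slower epoxidation in that line as you intended.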